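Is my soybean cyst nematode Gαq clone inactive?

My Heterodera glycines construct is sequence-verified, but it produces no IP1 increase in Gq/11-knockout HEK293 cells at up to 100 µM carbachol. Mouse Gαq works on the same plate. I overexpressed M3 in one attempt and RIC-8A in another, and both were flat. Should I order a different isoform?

Try all three plasmids in the same cells before ordering anything. Your attempts cannot exclude a protein that needs both help folding and more receptor, since fixing just one limitation may leave no visible response. Mouse Gαq needs neither, so it would not reveal this.

Use Gαq, RIC-8A and M3 at 3, 2 and 0.6 µg per 10 cm dish, plus 2.4 µg vector. Success is inconsistent across labs, so see whether your dose response reproducibly beats RIC-8A plus M3 without Gαq. If it stays flat, check expression and localization before declaring the clone inactive.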